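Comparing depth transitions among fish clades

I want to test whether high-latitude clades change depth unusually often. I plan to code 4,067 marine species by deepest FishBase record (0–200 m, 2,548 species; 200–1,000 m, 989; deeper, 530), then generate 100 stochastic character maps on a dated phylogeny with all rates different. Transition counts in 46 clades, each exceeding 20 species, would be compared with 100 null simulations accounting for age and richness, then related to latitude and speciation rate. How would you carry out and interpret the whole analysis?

I would measure each clade's excess of transitions over its simulated expectation, then test whether that excess rises with latitude.

Fit the all-rates-different model, draw the 100 maps, and take the median count for each of the 46 non-overlapping clades. Simulate null datasets on the same tree with the fitted matrix, then map and count them identically. Report observed-to-expected ratios and flag clades outside their 95% null ranges, using 1,000 simulations if feasible to steady the tails. Finally, regress the log ratio, with a small offset for zeros, on median absolute latitude and speciation rate using phylogenetic generalised least squares.

The null matters because older, richer clades have more branch length on which to accumulate changes. Simulating on the same tree accounts for that, while unequal rates accommodate the uneven numbers in each zone. About two clades should be flagged by chance, so the overall trend carries more weight than any single outlier.

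A stray deep record can misclassify a species, but only if it crosses a zone boundary, and scattered errors would have to concentrate at high latitudes to create your trend. The coding does mean that transitions describe shifts in the lower depth limit.

A positive latitude slope would support high-latitude clades changing depth unusually often. A link with speciation would show that the two go together, without establishing which drives the other.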